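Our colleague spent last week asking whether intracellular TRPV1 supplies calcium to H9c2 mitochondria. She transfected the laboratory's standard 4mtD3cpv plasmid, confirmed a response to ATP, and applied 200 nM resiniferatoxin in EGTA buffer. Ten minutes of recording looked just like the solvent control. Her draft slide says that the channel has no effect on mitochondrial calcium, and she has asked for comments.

Validating a ratiometric probe with ATP is customary, but it leaves sensitivity to a trickle of ER Ca²⁺ untested. Such a leak may never visibly move 4mtD3cpv. She should first confirm release with an ER sensor, which may take around 10 µM resiniferatoxin. She should then switch to the more sensitive mito-R-GECO1 and measure fractional brightening against solvent during the opening minutes. Longer exposure would mislead, as the effect can reverse within 30 minutes. This probe's advantage is not widely established, and she should exclude a pH artifact before rewriting the slide.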